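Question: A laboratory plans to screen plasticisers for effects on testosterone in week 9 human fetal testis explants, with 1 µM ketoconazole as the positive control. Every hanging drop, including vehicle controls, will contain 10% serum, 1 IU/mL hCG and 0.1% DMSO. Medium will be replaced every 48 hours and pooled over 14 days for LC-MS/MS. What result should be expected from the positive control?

Model answer: Solvent effects are the obvious concern, but DMSO is equal in all drops and so cannot explain a difference between them.

More important is that the background medium accelerates the very process the control is meant to slow. When a block is incomplete, pushing the pathway harder may restore much of its output, leaving an active inhibitor looking inert.

Here hCG pushes Leydig cells to make testosterone, while ketoconazole only partly inhibits the enzymes involved. The positive control may therefore differ little from vehicle. The laboratory could reject sound cultures as failed runs, and might also overlook plasticisers that act similarly. Compensation is only the probable explanation, and findings vary between laboratories, so this outcome is a possibility to test.

The plan should omit hCG and LH from the base medium, because stimulation can conceal the suppression. Give 1 IU/mL hCG to one separate arm to show that the tissue responds. Without it, expect ketoconazole to lower pooled testosterone by roughly 70% at this age, and verify the fall against vehicle from the same fetus before scoring any plasticiser. If the screen requires hCG, first run vehicle and ketoconazole with and without it, and retain it only if suppression survives.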